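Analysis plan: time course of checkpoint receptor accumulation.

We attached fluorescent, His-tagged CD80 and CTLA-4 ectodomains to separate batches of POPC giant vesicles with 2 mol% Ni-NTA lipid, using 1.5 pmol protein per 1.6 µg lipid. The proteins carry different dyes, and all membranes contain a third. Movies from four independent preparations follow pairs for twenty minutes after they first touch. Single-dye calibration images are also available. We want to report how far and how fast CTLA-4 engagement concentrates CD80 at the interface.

Interface brightness overstates receptor engagement when a coat protein also binds copies of itself on a neighboring vesicle. This is a concern for PD-L1 and for refolded, dye-labeled class I peptide-MHC. Our vesicles carry only CD80 or CTLA-4, and neither has been found to accumulate alone under these conditions. We will therefore use standard interface measurements, with simple overlap as the reference.

1. Select pairs made up of one CD80 vesicle and one CTLA-4 vesicle. Exclude those that rupture, leave the focal plane or saturate the detector, since their intensities cannot be compared over time.
2. Define time zero as the first frame in which the membranes touch.
3. Subtract background in every frame, and correct bleed-through using the calibration images.
4. Measure mean intensity along the interface and along a free stretch of each vesicle, using the same line width. Keep the free stretches clear of other contacts.
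5. For each channel, compute R = I(interface) / [I(free A) + I(free B)]. Taking all three values from the same frame largely cancels uniform bleaching. A protein that has not redistributed gives a value of 1.
6. Check that the membrane dye remains near 1. A substantial rise suggests folds or extra membrane, and that pair will be excluded.
7. Plot the CD80 ratio against time. Record its plateau and the time at which it reaches halfway from 1 to that plateau. If it is still climbing at twenty minutes, report the final value without a half-time.
8. Average within each preparation, then give the mean and spread of the four preparation means. Pairs from one chamber are not independent replicates.

A sustained rise in the CD80 ratio with a flat lipid ratio will be attributed to CTLA-4 engagement. The plateau will describe its extent, and the half-time its speed, at this loading.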